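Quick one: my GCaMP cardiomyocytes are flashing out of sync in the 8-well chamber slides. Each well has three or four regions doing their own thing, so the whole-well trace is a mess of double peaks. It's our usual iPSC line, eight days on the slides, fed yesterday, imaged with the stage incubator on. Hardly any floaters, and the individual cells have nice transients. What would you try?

I'd plate new slides denser. By eight days they should have coupled, so you probably have separate islands, each with its own pacemaker. Try 200,000 to 250,000 live cells/cm² as an even suspension, and let the slide sit level for 15 minutes before incubating.

First, compare brightfield and GCaMP at the boundaries. Bare glass means sparse seeding or retraction, so use fresh Matrigel or fibronectin, or polymer slides if cells are clumping. Cells that never flash suggest non-myocytes, which calls for lactate selection before replating. If flashing cells are continuous, pace from one edge to see whether waves cross or block. Unpurified cultures replated after roughly day 20 of differentiation may also reconnect poorly, so if yours were, compare a batch plated on days 12 to 18, allowing ten days before imaging.

For today, analyse each region with its own ROI. Field pacing just above the fastest region's rate should also clean up the whole-well trace, though it won't restore coupling.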